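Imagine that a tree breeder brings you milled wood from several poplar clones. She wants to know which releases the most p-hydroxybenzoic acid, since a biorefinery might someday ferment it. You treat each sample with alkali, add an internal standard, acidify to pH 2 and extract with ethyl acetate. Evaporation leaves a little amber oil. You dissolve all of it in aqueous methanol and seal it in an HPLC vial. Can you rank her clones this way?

Now, some of you will be uneasy about that oil, so let us recall when it causes trouble. At pH 2, you extract other acids along with the one you want. If you neutralize the mixture to feed bacteria, all those acids take up base, and you may deliver something like four ammonium ions with each substrate molecule. The culture can then be badly inhibited. For a feed, you would extract around pH 5.5, back-extract into water and check the cation-to-substrate ratio.

But where did our oil go? All of it went into an HPLC vial. Nobody neutralizes it, and no cell ever meets it, so there is no culture to inhibit. Low pH is useful here because it keeps the analyte protonated and readily extracted, and the column handles the separation.

So yes, carry on with the ordinary assay. Run your calibration standards, confirm that the peak is resolved, and check recovery with a spiked sample. Correct against the internal standard, divide by dry wood mass, and rank the clones using replicate preparations.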